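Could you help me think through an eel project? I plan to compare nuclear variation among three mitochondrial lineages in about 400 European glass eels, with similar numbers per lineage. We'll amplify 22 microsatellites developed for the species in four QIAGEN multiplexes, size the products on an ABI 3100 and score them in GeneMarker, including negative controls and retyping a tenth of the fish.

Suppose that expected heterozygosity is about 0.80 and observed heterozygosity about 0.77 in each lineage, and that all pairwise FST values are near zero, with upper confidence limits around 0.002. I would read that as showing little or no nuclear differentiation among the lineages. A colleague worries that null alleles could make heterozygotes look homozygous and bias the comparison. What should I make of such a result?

Null alleles do make heterozygotes look homozygous, so the size of your heterozygote deficit tells you roughly how common they could be. Observed heterozygosity of 0.77 against an expected 0.80 gives an FIS of about 0.04. Even if nulls caused all of that, their average frequency would be only around 2%, which is unremarkable for variable microsatellites.

To undermine your reading, they would have to conceal real differences among lineages. At that frequency they have very little effect on FST, and where populations do differ, their usual effect is to inflate it slightly. The deficit is also the same in all three lineages, so there is no sign that one carries a divergent set of alleles that your primers miss. An average could hide one or two poorer loci, but these could not erase a signal across the other twenty.

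With roughly 130 fish per lineage and 22 loci, you have good precision, as the confidence limits show. High heterozygosity does lower the maximum possible FST, but allowing for that only takes your upper limit of 0.002 to roughly 0.01 on a standardised scale.

Your interpretation would stand. Report the pairwise estimates with their limits, and conclude that the three mitochondrial lineages show little or no nuclear differentiation at these markers, as expected if they belong to one interbreeding population.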